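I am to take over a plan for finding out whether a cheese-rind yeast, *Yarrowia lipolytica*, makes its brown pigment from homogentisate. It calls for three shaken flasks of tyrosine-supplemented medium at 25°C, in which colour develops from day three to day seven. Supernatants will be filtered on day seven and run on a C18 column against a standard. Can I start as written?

What bothers me is inferring an early step from the final state. Turnover carries on throughout an experiment and can erase the very thing being sought. Pooled stem cell screens suffer from this: cells that differentiate fastest are soon outgrown, so a late harvest loses strong hits.

My equivalent is the free precursor. If it is spent by day seven, I'll dismiss the right pathway. I can't assume this happens in yeast, but in *Aeromonas media* homogentisate peaks as browning starts, at 24 h, and is very low 12 h either side, although darkening lasts until 72 h. Oxidation and polymerization are the probable explanation.

I'll move my main sample to the first visible browning. Because the organism and medium differ, I'll also sample every 12 h from day two, which should show whether the precursor fades here. Each cell-free sample gets 100 µL of glacial acetic acid per mL, another spin, and storage at −20°C.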